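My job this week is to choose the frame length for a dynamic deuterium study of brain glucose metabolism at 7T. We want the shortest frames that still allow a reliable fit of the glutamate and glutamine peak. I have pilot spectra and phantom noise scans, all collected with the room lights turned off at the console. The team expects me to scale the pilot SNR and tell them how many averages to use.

That calculation would lock in any avoidable noise. The console may leave lighting drivers powered, which even a lights-on comparison could miss. With facilities' approval and safety systems running, I will first repeat receive-only phantom scans at fixed settings, alternating console-off with the lighting breaker off. That breaker may be in the technical room.

If R is the console-off noise standard deviation divided by the breaker-off value, isolation divides the required averaging by R². I cannot predict R. If it repeatably exceeds one, I will scan with the breaker off and choose frames from a fresh pilot acquired that way.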